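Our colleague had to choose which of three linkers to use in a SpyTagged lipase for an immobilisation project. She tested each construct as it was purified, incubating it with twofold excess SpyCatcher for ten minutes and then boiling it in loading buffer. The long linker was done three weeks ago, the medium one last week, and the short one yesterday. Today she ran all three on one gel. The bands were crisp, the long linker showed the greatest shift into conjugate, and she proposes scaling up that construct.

Repeat the comparison with samples run immediately after denaturation before committing to a linker. The apparent winner also spent longest in loading buffer. Boiling in SDS may not permanently inactivate SpyCatcher, possibly because some refolds, and these tubes contained both unreacted partners. Any extra conjugate is permanent, survives reboiling, and gives just as crisp a band.

The evidence is limited and concerns the original SpyCatcher/SpyTag pair. Inflation of around twofold appears possible, which could reverse a ranking, but that is no basis for a correction factor. Her present values are upper bounds on ten-minute coupling.

The repeat should go as follows.

1. Prepare the gel first, along with an equally loaded unreacted reference for each construct.
2. Run replicate reactions at matched concentrations, timed to finish together. If the constructs must be tested on different days, run a fresh gel each day with the same references.
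3. At ten minutes, add SDS buffer, heat at 95 °C for five minutes, and start electrophoresis without delay.
4. Calculate 1 − U/U0 from the unshifted lipase intensity, U, and its reference, U0. Prefer a linker only if its advantage exceeds replicate variation.

If later screening makes storage unavoidable, she could add a large excess of free SpyTag peptide before heating and freeze aliquots at −80 °C. These precautions are plausible but unproven, so they need testing.

1. Divide a partly coupled reaction, running one portion at once and the rest after the longest intended storage, including thawing and warming.
2. Denature lipase and SpyCatcher separately, combine them at the usual concentrations, and run the mixture fresh and after the same storage. Any conjugate here formed after denaturation.
3. Adopt storage only if the fresh and stored portions agree within replicate variation and the denatured mixture contains negligible conjugate.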